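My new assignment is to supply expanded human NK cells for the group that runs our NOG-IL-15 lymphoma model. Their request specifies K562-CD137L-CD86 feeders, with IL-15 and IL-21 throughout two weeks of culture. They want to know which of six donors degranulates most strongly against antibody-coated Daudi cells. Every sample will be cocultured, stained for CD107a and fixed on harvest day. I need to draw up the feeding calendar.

The mention of that strain makes me think about a rest. Injected straight from cytokines, these cells make NOG-IL-15 mice lose weight after 24–48 hours, sometimes drastically, which washing and 2–4 cytokine-free days prevent. But these samples all end up fixed for the cytometer, and none enters a mouse. The reason for resting does not apply. I will feed all six cultures on the same days, keep IL-15 and IL-21 in through day 14, and hand the cells over for the assay as requested.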